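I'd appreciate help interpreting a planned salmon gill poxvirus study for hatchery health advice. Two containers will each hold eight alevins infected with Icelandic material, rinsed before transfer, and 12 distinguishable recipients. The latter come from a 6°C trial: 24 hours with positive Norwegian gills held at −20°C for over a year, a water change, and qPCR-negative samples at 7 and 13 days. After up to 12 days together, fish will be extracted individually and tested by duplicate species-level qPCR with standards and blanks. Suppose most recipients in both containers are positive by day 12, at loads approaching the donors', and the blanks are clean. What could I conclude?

The recipients' history deserves a look, because species-level qPCR cannot distinguish Norwegian from Icelandic virus, and 6°C could slow an earlier infection. To explain your result, though, that infection would have to escape detection at both 7 and 13 days, then reach high loads in most fish in both containers. Long storage at −20°C probably reduced the gills' infectivity, and the negatives fit a failed challenge. An occasional missed infection is possible, but it is a much weaker explanation than eight infected tank mates.

Recipients could also pick up viral DNA passively from the water or residual inoculum. That could give weak positives, but the donors were rinsed, and surface carryover is unlikely to approach the load in an infected fish. Clean blanks also argue against laboratory contamination.

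You could reasonably conclude that the virus passed horizontally from the Icelandic-infected donors and replicated in the recipients within 12 days. Typing a few positives would confirm its origin if you need a formal strain claim. For hatchery advice, treat infected alevins as contagious to others sharing their container. The result would not separate contact from waterborne spread, or establish disease severity or vertical transmission.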